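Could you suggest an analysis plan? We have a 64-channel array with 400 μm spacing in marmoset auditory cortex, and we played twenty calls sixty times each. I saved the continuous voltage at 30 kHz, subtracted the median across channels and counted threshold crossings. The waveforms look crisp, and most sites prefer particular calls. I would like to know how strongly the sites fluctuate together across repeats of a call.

Plan to whiten the voltages across channels and detect the spikes again. Shared background can survive median subtraction and trigger several electrodes together, inflating correlations even when waveforms look crisp.

First measure each pair's fraction of crossings within ±0.5 ms. Chance is about the partner's rate times 1 ms. Without an excess, whitening may add little.

High-pass at 300 Hz, remove dead channels and subtract the median to get X. Decompose its covariance as C = EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, with a small stabilizing ε. Mark events beyond 3σ in WX. Recompute C and W from X without those events, so that they describe the background, then apply W to all of X.

Detect negative minima starting at 6σ of the whitened background, and inspect the waveforms. Reject deflections beyond 20σ and keep the lower of minima within 0.2 ms.

The evidence for this approach is thin, so compare coincidences and correlations against distance before and after. Match rates if they fall, since losing spikes also lowers correlations.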